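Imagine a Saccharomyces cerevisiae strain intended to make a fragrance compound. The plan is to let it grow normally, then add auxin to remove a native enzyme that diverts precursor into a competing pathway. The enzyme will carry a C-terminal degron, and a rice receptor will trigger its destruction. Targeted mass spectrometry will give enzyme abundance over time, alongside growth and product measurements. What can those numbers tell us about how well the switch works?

Start with the normal abundance, U. Tagging changes it to T, and adding a receptor changes it to R, all before auxin. Thus R/U = (T/U) × (R/T). A curve scaled to its own start conceals both factors. Separating them takes untagged, tagged receptor-free and receptor-bearing strains: T/U gives the tag's effect, and 1 − R/T gives the leak.

R depends on the receptor. For C-terminally tagged GFP, plain TIR1 leaks by about 30%, whereas Skp1-TIR1 holds the baseline but depletes more slowly. So measure R with each, compare growth and product, then add auxin to all four strains and time the decline.

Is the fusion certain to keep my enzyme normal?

No. The ranking is not established for native proteins, and tagged enzymes in production strains show altered phenotypes without auxin even with the fusion. Whether the tag or residual leak causes this is unresolved.

If tagging alone disturbs the strain, try another tag or terminus. Otherwise take plain TIR1, moving to the fusion only if leak is excessive and the fusion preserves the enzyme and removes it soon enough.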